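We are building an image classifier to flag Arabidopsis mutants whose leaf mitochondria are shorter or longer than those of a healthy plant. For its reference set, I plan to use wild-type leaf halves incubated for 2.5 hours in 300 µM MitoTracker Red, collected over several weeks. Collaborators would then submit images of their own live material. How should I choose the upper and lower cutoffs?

Arabidopsis mitochondria measure longer after that incubation than they do in unstained reporter leaves. Your reference distribution would therefore sit too high. The classifier could flag healthy, freshly imaged plants as too short and pass elongated mutants as normal. Weeks of consistent images would not reveal this, since every session shares the preparation.

Fix the reference before choosing cutoffs:

1. Obtain wild type expressing a matrix marker such as SHMT-roGFP2, and cross or transform it into every line to be classified.
2. Cut one leaf at a time, and complete mounting and imaging in under four minutes, without stain or soaking. The lengthening has not been traced to either one, and this avoids both.
3. Match leaf age, cell type and imaging settings, and calculate a mean length for each plant.
4. Set limits from many independent wild-type plants, for example at the 2.5th and 97.5th percentiles, and check them on plants held out of training.

Build the classifier on these images, and require collaborators to prepare their leaves in the same way.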